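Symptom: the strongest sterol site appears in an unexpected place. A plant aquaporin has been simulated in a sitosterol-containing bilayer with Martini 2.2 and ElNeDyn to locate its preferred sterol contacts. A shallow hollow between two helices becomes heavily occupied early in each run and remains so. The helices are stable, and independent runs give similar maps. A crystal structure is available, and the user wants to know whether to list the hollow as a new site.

**Possible cause:** A large side chain may have left the protein interior and created a surface for sterol to pack against. The elastic bonds join only backbone beads, so steady helices do not exclude this.

**Diagnosis:** Convert the crystal structure to beads. For each bulky residue around the hollow, measure the distance x from its tip to a backbone bead in the core, and follow x over time. Sort frames into native and flipped groups and calculate occupancy in each. Overall occupancy is f·p_native + (1 − f)·p_flipped, with f the native fraction, so a small f means that the map mostly describes the altered surface. Check whether the residue also moves atomistically. If so, leave it free.

**Remedy:** Rerun if an artificial flip affects binding or leaves too few native frames to judge. Begin from the crystal orientation and apply ½k(x − x₀)² until production ends, using the crystal distance for x₀. Start k at RT divided by the atomistic variance of x, and adjust it only to recover the orientation.

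**Caution:** The evidence comes from monoamine transporters. Compare both sets of runs to establish the effect in an aquaporin.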